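A geneticist using the astrocyte driver Aldh1l1-CreERT2 would naturally assume that peripheral nerves are spared. However, Schwann cells in the tongue also express Aldh1l1, so the targeted protein can fall in nerves chosen as untouched controls.

Similarly, primers in triadin's final exons seem specific for its long transcript. Mouse heart makes another RNA containing those exons, which pads the baseline and makes induction look weak. Both tools select by a feature that has an unexpected second owner.

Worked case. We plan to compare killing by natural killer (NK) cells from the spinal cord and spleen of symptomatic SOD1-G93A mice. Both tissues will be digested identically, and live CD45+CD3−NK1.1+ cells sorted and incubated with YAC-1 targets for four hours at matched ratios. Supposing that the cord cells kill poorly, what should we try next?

The comparison assumes that one selection rule yields the same cells in two organs. Cord myeloid cells might be caught unintentionally, like the Schwann cells, and pad the denominator, like the extra RNA. Competent NK cells, diluted by them, would appear suppressed.

Microglia and CD45-high F4/80+ cells can carry NK1.1 in this diseased cord. Experience differs among laboratories, so examine the sorted population before adding stimulants. Restain it for CX3CR1, F4/80, NKp46 and CD49b. If myeloid cells are present, sort again with them excluded, verify NKp46 and CD49b on an aliquot, and match the ratios by confirmed NK cells.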